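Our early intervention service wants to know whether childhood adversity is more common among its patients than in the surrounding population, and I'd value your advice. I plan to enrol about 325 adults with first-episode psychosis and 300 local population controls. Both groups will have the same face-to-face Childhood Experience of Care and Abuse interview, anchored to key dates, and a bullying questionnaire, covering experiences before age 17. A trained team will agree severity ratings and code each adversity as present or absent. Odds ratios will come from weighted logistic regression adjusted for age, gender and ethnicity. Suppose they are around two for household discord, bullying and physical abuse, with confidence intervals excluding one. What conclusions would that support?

The service is asking how common adversity is in two groups, which a case-control comparison addresses directly. An odds ratio of two would correspond, for example, to about 33% of patients against 20% of controls.

One concern is that psychosis might make some childhood accounts unreliable. Errors occurring equally in both groups would usually weaken the association. To create it in this example, about one in six unexposed patients would have to report adversity falsely, with no equivalent error among controls, or controls would have to omit about 40% of the experiences that patients would disclose. Similar distortion would be needed across three kinds of adversity. Identical interviews anchored to dates, with team ratings of concrete accounts, make errors on that scale unlikely. A few doubtful interviews would shift the estimates only slightly, which an analysis excluding them can confirm.

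Control volunteers might also have had easier childhoods than the surrounding population. Weighting corrects demographic imbalance, though not every difference in willingness to participate. Exposed people would need to be only half as likely to volunteer as unexposed people, with no similar tendency among patients, to explain the whole result. Nothing described suggests such strong selection.

The findings would support concluding that household discord, bullying and physical abuse before 17 are more common among the service's first-episode patients than among local people of similar age, gender and ethnicity, with roughly doubled odds. Prevalences should be reported alongside, since doubled odds do not mean doubled frequency. This justifies sensitive enquiry and appropriate support, although it does not by itself establish causation.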